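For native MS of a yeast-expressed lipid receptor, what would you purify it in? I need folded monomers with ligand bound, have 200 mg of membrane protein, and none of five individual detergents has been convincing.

I'd use a mixed micelle, starting with DDM/CHS and keeping ligand present throughout. The detergent that best preserves a receptor often releases it poorly in the gas phase, so choose the spray detergent separately.

Solubilise at 5 mg/mL membrane protein in 1% DDM/0.2% CHS, 50 mM HEPES pH 7.5, 300 mM NaCl and 10% glycerol for two hours at 4 °C. Include a slowly dissociating ligand at 1 to 10 µM. Affinity purify in 0.03% DDM/0.006% CHS, then collect the SEC monomer.

If your 200 mg is total membrane protein, expect perhaps a few hundred micrograms of receptor at best. Spend 20 mg first comparing DDM/CHS alone, with 0.2% CHAPS, and with a little Fos-choline. Also try extracting at 2 mg/mL in 0.25% Fos-choline-14/0.1% CHAPS with CHS, then purifying in 0.1% of each detergent. A little CHAPS can preserve binding, but an excess favours oligomers, so keep Fos-choline at least equal by weight. This may not suit every receptor. Judge by ligand binding as well as SEC, since Fos-choline can give beautiful but unfolded monomers. LMNG/CHS is the fallback for instability, though it is harder to strip off.

Just before spraying, exchange into 200 mM ammonium acetate with ligand and detergent at about twice its CMC, aiming for 5 µM receptor. Use the gentlest activation that resolves peaks. If ligand leaves before detergent does, try a last-minute exchange into G1 oligoglycerol detergent or C8E4, which release more easily, although C8E4 is harsher.

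Run a ligand-free control, since yeast lipids can mimic your ligand's mass, and deglycosylate if peaks are broad.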